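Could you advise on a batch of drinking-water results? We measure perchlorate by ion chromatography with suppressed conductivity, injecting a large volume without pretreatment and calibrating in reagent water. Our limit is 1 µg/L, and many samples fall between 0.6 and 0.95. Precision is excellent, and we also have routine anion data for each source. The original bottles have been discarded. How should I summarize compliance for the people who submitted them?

Hold off on calling those samples compliant. With large injections, commonplace levels of chloride, sulfate and other anions can depress a result near 1 µg/L by 30–50%. Their tail interferes with integrating perchlorate, particularly as volume rises or perchlorate falls. Your standards lack those anions, and a consistent loss leaves precision intact.

1. Group the sources by anion composition, and prepare perchlorate-free water resembling each group.

2. Add 1 µg/L perchlorate and run it at the original injection volume. Calculate R as its response divided by the response of the same concentration in reagent water. Avoid substituting a high spike, which can flatter recovery.

3. Estimate each true concentration as the reading divided by R. If R is 0.65, for example, every reading above 0.65 µg/L points to an exceedance.

4. Label those results as probable exceedances, request fresh samples and confirm them with mass spectrometry or matrix-matched standards.

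Laboratories do not all observe the same bias, so check R yourself and treat anyone else's correction as provisional.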